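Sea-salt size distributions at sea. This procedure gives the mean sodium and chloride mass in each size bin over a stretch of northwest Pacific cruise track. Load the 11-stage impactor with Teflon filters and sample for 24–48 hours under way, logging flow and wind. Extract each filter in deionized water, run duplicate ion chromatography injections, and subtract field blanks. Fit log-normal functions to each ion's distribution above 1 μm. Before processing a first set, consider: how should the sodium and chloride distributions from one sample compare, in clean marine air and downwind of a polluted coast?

Sodium and chloride enter the air in the same droplets, at a chloride-to-sodium mass ratio near 1.8. Sodium is involatile, whereas nitric and sulfuric acids can displace chloride as hydrogen chloride. Smaller particles lose proportionally more because they have more surface per unit mass and stay airborne longer.

A 24–48 hour sample could merge different air masses, creating peaks that never coexisted. However, the stated goal is a mean over the track, and both ions are averaged over identical particles. Averaging may broaden the modes or dilute a pollution episode, but cannot separate the two ions unless their ratio really varies with size. Continued acid exposure on the filters may add some chloride loss, probably reinforcing the atmospheric pattern.

In clean air, the two distributions should therefore have nearly the same shape, peaking at a few micrometres, with chloride about 1.8 times sodium by mass, or 1.16 times by moles. Downwind of a polluted coast, sodium should retain its sea-salt shape while chloride falls below that ratio, most strongly in submicron and smaller coarse bins. The fitted chloride mode should be reduced and shifted toward somewhat larger diameters. Nitrate and non-sea-salt sulfate in the depleted bins would support this reading.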